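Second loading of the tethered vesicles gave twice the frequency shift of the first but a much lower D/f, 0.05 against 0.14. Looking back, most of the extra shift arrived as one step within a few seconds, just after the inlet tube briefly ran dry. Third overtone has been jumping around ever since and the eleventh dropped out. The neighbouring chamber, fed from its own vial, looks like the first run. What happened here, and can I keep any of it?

You almost certainly drew in an air bubble that lodged on the sensor. Vesicle binding wouldn't produce a sudden step with erratic overtones, so the 0.05 is an artefact.

1. Keep the data from before the tube ran dry, and compare with the first run at the same frequency shift. The neighbouring chamber is usable too.

2. Discard everything afterwards on all overtones. Subtracting the step won't work, because air can strip or rupture vesicles.

3. Clean and dry the sensor and module, remount, and check that all overtones are stable in buffer before rebuilding the surface. If the eleventh is still missing, try another sensor.

Next time, use degassed buffer at chamber temperature or slightly above, allow a few hundred microlitres spare, and stop the pump when changing vials.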